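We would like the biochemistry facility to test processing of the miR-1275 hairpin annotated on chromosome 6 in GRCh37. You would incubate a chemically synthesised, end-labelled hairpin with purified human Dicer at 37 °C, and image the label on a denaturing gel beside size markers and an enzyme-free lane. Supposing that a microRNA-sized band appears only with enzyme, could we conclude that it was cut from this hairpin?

Tracing a short RNA to one precursor is risky when the reference omits other places that could make it. In cells, miR-1275 has this difficulty, because it also matches transcribed ribosomal DNA, mostly absent from GRCh37. Results on its cellular origin are mixed, and that separate question needs checking by measuring mature RNA in deletion clones.

Such confusion requires a second source that can contribute to the signal. Your tube has no ribosomal repeats being transcribed, and the only labelled molecule going in is the hairpin. Any labelled fragment must have come from it.

So yes, you could conclude that Dicer cuts this hairpin to a product of that size under these conditions. We will run the reaction as written, and report the fraction of label converted to product.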